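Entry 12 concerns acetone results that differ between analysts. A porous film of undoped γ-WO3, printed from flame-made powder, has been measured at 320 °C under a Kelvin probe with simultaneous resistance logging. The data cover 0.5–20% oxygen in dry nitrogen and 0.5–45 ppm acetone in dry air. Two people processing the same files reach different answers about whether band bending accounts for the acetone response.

Check whether they fitted different oxygen points. On this material, resistance versus work function can double back even in dry gas, so different subsets give different calibrations. Molecular oxygen adsorption is a suspected, unconfirmed cause.

Unless both signals rise reversibly with oxygen and ln R is linear in φ, report that series unfitted. Fit the constant-oxygen acetone data separately to ln(R/R_air) = Δφ/(mkT), using kT = 51 meV. They can still be linear, making their slope the better guide. An m near one is consistent with depletion control but does not prove constant electron affinity.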